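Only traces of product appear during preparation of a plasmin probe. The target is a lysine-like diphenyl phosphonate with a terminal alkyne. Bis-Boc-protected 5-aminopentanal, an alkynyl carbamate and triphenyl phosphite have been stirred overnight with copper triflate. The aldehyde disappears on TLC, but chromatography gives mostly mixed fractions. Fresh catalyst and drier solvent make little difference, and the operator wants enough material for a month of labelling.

The likely cause is the protected aldehyde itself. Two Boc groups do not make this substrate condense well, and a few percent is normal. The catalyst may remove one, leaving a compound that cyclises, so further drying is unlikely to help.

To fix it, restart from 5-azidopentanal, which typically condenses in about 60–70% yield. Obtain it by Dess-Martin oxidation of 5-azidopentan-1-ol that has been washed free of inorganic azide. Both compounds are potential explosives, so handle small amounts behind a shield without distillation.

Retain catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The alkyne survives provided no reductant is added. If you move to the 4-acetamidophenyl phosphite, switch to boron trifluoride etherate in acetonitrile.

Generate the amine with polymer-supported triphenylphosphine in THF over about 72 hours, including water for hydrolysis, and remove the beads. Do not fall back on phthalimide, whose removal with hydrazine threatens the esters.

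Examples are scarce, so pilot the sequence before scaling. The infrared azide band should vanish, while NMR and mass spectrometry should confirm the alkyne and both esters.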